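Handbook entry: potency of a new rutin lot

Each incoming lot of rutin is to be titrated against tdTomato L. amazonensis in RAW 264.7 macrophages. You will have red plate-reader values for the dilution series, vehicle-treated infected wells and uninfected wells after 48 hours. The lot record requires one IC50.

1. Confirm that the compound is rutin. The aglycones galangin, fisetin and morin raise background enough to conceal a dose response and need amastigote counts. Rutin is a glycoside, adds no detectable background, and gives a similar IC50 either way.
2. Read the plate normally, since the signal here follows parasite load.
3. Subtract the uninfected baseline and express inhibition relative to infected vehicle wells, so that all doses share one scale.
4. Fit by nonlinear regression and enter the fluorescence IC50 in the record.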